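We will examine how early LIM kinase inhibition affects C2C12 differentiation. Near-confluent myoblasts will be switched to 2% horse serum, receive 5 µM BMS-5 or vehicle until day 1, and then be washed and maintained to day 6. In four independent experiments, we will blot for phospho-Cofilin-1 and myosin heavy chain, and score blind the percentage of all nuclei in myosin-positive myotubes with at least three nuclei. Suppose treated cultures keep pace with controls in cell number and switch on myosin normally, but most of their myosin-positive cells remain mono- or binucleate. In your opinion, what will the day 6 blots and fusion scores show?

LIM kinases phosphorylate Cofilin-1 on serine 3, which suppresses its actin-severing activity. BMS-5 should lower this phosphorylation while it is present, but it is a reversible inhibitor, and the phosphate on cofilin turns over quickly. Five days after washout, there is little reason to expect direct inhibition to persist. A day 1 lysate is the one that would show the drug acting on its target.

The myosin blot and the fusion score measure different things. Myoblasts can leave the cell cycle and accumulate myosin heavy chain without fusing, and a lysate does not reveal how many nuclei shared each cell. The fusion score counts only nuclei in myosin-positive cells with at least three, so mono- and binucleate cells add to its denominator but not its numerator.

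A low score could also arise from having fewer cells available to meet, or from a failure to begin differentiation. Neither applies here, since cell number keeps pace and myosin switches on normally. Blind scoring across four independent experiments should readily resolve the difference described.

At day 6, I would therefore expect phospho-Cofilin-1 to be back near the vehicle level and myosin heavy chain to be broadly similar in both groups, while the fusion index is markedly lower in treated cultures. Early exposure to BMS-5 will have left a lasting fusion defect in cells that otherwise differentiate.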